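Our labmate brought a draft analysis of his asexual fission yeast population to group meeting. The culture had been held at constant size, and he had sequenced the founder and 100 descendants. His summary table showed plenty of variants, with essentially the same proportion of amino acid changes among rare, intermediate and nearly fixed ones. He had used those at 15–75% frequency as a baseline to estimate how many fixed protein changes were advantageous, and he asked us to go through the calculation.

Most people would start with the 15–75% window, as he did, and here that is the right choice.

It misleads when weakly deleterious mutations are plentiful and sweeps haul them to fixation on a non-recombining genome. The middle frequencies then understate non-adaptive fixation, and adaptation comes out too high. Such mutations announce themselves as an excess of amino acid changes among rare variants. His table has no such excess, and no enrichment near fixation for the cutoff to hide.

The calculation can be checked as follows.

1. Use the founder to identify derived alleles. Count fixed non-synonymous and synonymous changes, kA and kS, and the variants present in exactly i descendants, pA(i) and pS(i).
2. Form low (1–14 carriers), medium (15–75) and high (76–99) classes. Calculate R = ΣpA/(ΣpS + 1) for each class and for all variants together.
3. Take D1 = R(low) − R(medium). His matching proportions put this near zero, whereas deleterious hitchhiking would call for a clearly positive value.
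4. Average i × pA(i) and i × pS(i) across each class, counting zeros, to get WA and WS. Find D2 = WA(medium) − WA(high) and D3 = 2WA(high) − WA(medium) − WS(high) × R(all).
5. Resample whole sequences, taking percentile intervals for D1 and bias-corrected accelerated intervals for the other two.
6. Read the signs. Negative D2 with positive D3 would suggest clonal interference, which also favours his window. Strongly negative D2 without positive D3 would warn of underestimation from background selection, but equal ratios make D3 roughly −D2, so that pattern is not expected.
7. Calculate a = kA − kS × R(medium).

He should go ahead with that estimate, listing his counts and the version that includes the high class alongside it. Because the classes have similar ratios, the two should agree closely: a ratio difference of 0.05 moves the answer by 0.05 × kS.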